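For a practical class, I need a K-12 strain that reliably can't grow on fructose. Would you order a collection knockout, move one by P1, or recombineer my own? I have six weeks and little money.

I'd order a collection strain, and choose a ptsI deletion if the class only needs a clear negative on fructose. Fructose enters through both FruAB and the mannose PTS, so a single fruA knockout can still grow, whereas losing Enzyme I disables both routes. The catch is that it also impairs growth on glucose and many other carbon sources.

1. Order the Keio ptsI mutant and its parent, BW25113, now from CGSC or NBRP. Add fruA and fruK mutants, since extra strains cost less than a second shipment.
2. On arrival, purify single colonies, confirm the deletions by PCR and freeze stocks.
3. Streak washed cells on M9 with 0.2% fructose, M9 glucose and LB, alongside the parent. Score daily for three days at 37 °C.
4. Rehearse with the actual class medium and timing, using filter-sterilized fructose.

If students must see normal growth on glucose, use whichever fru mutant gives the cleaner negative in that test. P1 is worthwhile only if you need a particular background or a double mutant, such as fruA with manXYZ, and takes about two weeks with donors in hand. I'd recombineer only if delivery falls through and the system already works in your lab.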